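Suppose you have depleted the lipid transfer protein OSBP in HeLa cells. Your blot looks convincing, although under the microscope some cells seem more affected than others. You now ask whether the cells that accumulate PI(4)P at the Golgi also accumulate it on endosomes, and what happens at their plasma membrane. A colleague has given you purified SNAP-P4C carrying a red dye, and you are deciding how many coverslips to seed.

A lipid image forms when a reagent finds unoccupied headgroups that have survived fixation and detergent. The picture therefore depends on reagent and preparation together. With PI(4)P antibodies, saponin gives you mainly plasma membrane and digitonin mainly Golgi. It is tempting to treat that as a property of the lipid and seed two sets. Yet your probe shows both, along with endosomes, in a single preparation. Seed one set, with markers for all three, because your question depends on seeing them in the same cell.

The reason for the difference is unsettled, so copy these conditions faithfully. First, add PBS containing 4% paraformaldehyde and 0.2% glutaraldehyde at 37°C, and leave it for 20 minutes on the bench. Second, rinse twice and allow 20 minutes in PBS with 50 mM ammonium chloride. Third, transfer to ice and wash in chilled 10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂, pH 7.2. Fourth, supplement that buffer with 500 nM probe, 0.5% saponin and 5% BSA, and incubate on ice for 45–60 minutes. Fifth, give three cold washes. Sixth, apply 2% paraformaldehyde for 10 minutes on ice and another 10 at room temperature, before quenching, rinsing and mounting.

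Draw masks from your markers, subtract background, and divide each cell's mean Golgi intensity by its mean plasma membrane intensity. Record its endosomal signal alongside. The ratio is only relative, since the compartments may not be detected equally well.

Support for simultaneous labelling is mostly qualitative, so test it yourself with separate half-hour inhibitor treatments at 100 nM. GSK-A1 should raise the ratio, PI4KIIIβ-IN-10 should lower it, and PI-273 should weaken endosomal and some Golgi staining. To see whether processing preserves the pattern, photograph faint GFP-P4C cells live and again afterwards. Choose faint ones because abundant sensor masks the lipid from your probe.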